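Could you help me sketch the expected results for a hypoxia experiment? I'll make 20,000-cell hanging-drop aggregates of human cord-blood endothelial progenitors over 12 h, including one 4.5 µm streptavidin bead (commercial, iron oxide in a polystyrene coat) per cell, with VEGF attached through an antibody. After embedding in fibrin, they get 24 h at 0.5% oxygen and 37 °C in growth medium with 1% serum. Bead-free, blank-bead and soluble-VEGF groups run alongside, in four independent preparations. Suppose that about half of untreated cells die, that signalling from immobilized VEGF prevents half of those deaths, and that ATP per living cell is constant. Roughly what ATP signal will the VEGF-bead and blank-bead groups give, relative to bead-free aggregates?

Start with the cell numbers. Of 20,000 cells, about 10,000 survive untreated. Preventing half of the deaths saves another 5,000, giving 15,000. With constant ATP per living cell, the signal should follow that ratio, since dead cells lose their ATP quickly and little proliferation is likely in 24 hours of low serum and severe hypoxia.

You might wonder whether iron from the beads could poison the cells. Each holds roughly 10 pg, so an aggregate contains about 0.2 µg. Even complete dissolution into a few hundred microlitres would give only around 10 to 20 µM, and the oxide is poorly soluble at neutral pH and enclosed in polystyrene. A small fraction escaping over 36 hours is very unlikely to kill thousands of cells, and your blank beads would reveal it.

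The dark beads could also absorb light if you read ATP by luminescence. However, their combined cross-section is roughly 0.3 mm², about 1% of the floor of a well in a 96-well plate. Once an aggregate is lysed, that should cost a few percent at most, far short of the one-third loss needed to hide the benefit. Just make sure lysis fully penetrates the fibrin and aggregates in every group.

I would sketch bead-free aggregates at 1.0, blank beads at about 1.0 and VEGF beads at about 1.5, corresponding to roughly 50%, 50% and 75% survival. Your assumptions don't fix the soluble-VEGF value, although I would tentatively place it between 1.0 and 1.5.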